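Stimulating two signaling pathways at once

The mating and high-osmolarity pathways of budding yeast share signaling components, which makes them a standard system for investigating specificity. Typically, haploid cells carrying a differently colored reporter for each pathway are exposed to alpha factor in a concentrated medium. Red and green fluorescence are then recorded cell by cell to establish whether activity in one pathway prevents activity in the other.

Use KCl to raise the osmolarity. Sorbitol is well tolerated alone, but at 1 M with 10 µM alpha factor it can kill approximately a third of cells within two hours. With 0.75 M KCl, expect nearer one in twenty. The difference matters because dead cells cease reporter synthesis and may emit red fluorescence, making compatible responses appear mutually exclusive.

Combine equal volumes of log-phase MATa culture and normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Include untreated and single-stimulus controls. At the start, at two hours, and at the end, stain samples with 0.01% methylene blue and determine the blue proportion among several hundred cells. Exclude dead cells on grounds other than reporter fluorescence, state how many were excluded, and examine reporter-free cells for false signals. Continue for about three hours, since osmotic stress delays the mating response.

The cause of the excess death is unresolved, and the figures derive from one strain background. Verify survival under the exact combination being used.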